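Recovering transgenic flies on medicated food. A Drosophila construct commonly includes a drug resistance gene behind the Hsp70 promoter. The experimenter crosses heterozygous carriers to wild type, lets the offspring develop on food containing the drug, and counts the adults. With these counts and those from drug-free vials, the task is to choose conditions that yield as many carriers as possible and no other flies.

Dose alone cannot settle this choice, because resistance also depends on marker and insertion site. Basal expression often suffices for G418, puromycin and blasticidin, but hygromycin selection should be planned with induction. Give 30 minutes at 37°C, beginning 24 hours after setup and repeating every two days for a week. Since this schedule is not a proven optimum and sites differ, titrate the drug with and without heat, normalising each series to its own vehicle control. Use the lowest dose lethal to all non-carriers that leaves about half the cross alive. Much lower survival suggests insufficient induction or excess drug.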